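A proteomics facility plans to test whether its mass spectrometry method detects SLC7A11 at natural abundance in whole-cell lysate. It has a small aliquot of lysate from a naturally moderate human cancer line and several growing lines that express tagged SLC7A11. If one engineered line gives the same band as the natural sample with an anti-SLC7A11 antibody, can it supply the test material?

An unsaturated, loading-normalised band reflects the amount of SLC7A11 per unit of lysate protein. Digestion releases peptides from that protein whether or not it was transporting anything. Equal bands therefore imply similar amounts of the shared peptides.

Equal bands need not imply equal activity: low-expressing human cancer cells can need more tagged SLC7A11 than a naturally moderate line for comparable cystine uptake. That matters when mimicking transport, but this facility's target is protein amount. It should use the band-matched line and look for peptides common to both forms.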